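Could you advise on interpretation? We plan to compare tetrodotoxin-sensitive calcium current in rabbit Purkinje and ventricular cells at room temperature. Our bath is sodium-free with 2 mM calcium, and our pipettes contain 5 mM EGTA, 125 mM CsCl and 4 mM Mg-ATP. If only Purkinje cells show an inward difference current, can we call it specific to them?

You would be measuring a scarce ion against a huge, unvarying excess of another. Anything that abundant needs only a faint unintended activity to distort a result. Phosphate buffer does this to certain polysaccharide-cutting copper enzymes: while holding pH, it also hampers their activation and hastens their failure.

Your candidate is caesium, which cardiac sodium channels conduct weakly. Its outward flow is tetrodotoxin-sensitive too, so it stays in the difference trace and counts against calcium entry. A merely smaller ventricular current could appear to be none.

Caesium efflux does completely mask the current in mouse ventricular apex. I can only suspect as much in rabbit, but I would withhold the claim until you repeat both groups with an impermeant cation. Replace CsCl with 150 mM N-methyl-D-glucamine, taken to pH 7.3 with HCl, and admit no potassium or sodium. Subtract records in at least 10 µM tetrodotoxin and compare full current–voltage curves, normalised to capacitance. If masking is responsible, ventricular cells should now show inward current.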